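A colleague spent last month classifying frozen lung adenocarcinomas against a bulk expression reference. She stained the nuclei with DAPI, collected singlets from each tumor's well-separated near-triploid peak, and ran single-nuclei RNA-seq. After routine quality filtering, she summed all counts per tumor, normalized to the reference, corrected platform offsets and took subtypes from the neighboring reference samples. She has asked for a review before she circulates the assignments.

Her summing step is appropriate. Pooling causes trouble when a library contains stromal, immune or adjacent normal nuclei, whose recovered proportions may differ from their share of bulk RNA. They can then steer the profile toward reference tumors with similar normal content, and the remedy is to sum only neoplastic nuclei.

Here, she collected a distinct near-triploid peak. Normal diploid nuclei fell outside that gate, so the sequenced material is already essentially neoplastic. A further round of selection by inferred copy number would repeat what the sorter did. She should keep every nucleus that passed quality control and proceed with her existing profiles.

The remaining checks are the ordinary ones. She should confirm that each tumor expresses its subtype's markers and correlates with the corresponding centroid, and be cautious about any label defined mainly by immune or stromal genes. Success in carrying bulk subtypes over to nuclei has varied between labs, so she should also compare her calls with matched bulk profiles wherever they exist. She can then circulate the table.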